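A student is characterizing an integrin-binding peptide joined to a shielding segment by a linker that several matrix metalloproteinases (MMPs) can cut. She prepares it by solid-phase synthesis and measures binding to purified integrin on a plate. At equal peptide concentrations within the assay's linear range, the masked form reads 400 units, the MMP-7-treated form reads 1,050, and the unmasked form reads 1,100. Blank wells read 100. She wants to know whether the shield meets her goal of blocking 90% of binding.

**1. When would binding before digestion give an unfair picture of a shield?**

It would do so when cells used for production or readout had already cut the linker. HEK-293T, for example, expresses MMP-2, -11, -15, -16 and -17 and can bring such a construct close to full activity. Marimastat generally gives only partial protection, whereas removing all five genes can eliminate that background. Results are not consistent across labs, so anyone using those cells should check with an equal-length linker cut by 3C protease.

**2. Does that concern apply to her measurement?**

It does not. Her peptide was chemically synthesized and tested against purified protein, so the undigested sample never met a cell or its MMPs. She needs neither an inhibitor nor an edited cell line and can take the readings at face value.

**3. What should she conclude?**

Leak is (undigested − blank)/(unmasked − blank), which gives 300/1,000, or 30%. Digestion restores 950/1,000, or 95%. Release works well, but the shield blocks only 70% of binding, so she should improve it.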